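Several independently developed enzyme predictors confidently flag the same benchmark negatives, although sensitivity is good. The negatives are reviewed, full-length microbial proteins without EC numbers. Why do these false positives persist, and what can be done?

Many are probably real enzymes, because even reviewed entries with high annotation scores can lack an EC number despite having catalytic activity. Independent predictors also tend to share training data, so agreement alone doesn't prove it. I would consider these causes in order:

- The labels are incomplete. Look for catalysis in the names, families, function text, GO terms, Rhea reactions and recent papers, and relabel where there is explicit evidence. Annotations inferred from homology can share the predictors' mistakes.
- The proteins are inactive enzyme relatives, retaining the fold without the catalytic residues. Keep these as hard negatives, and add similar examples if you retrain.
- They are noncatalytic subunits whose homologues inherited a complex's EC number in the training data. Apply one labelling rule throughout, or score them separately.

To tell these apart quickly, take about 30 shared false positives, read their current UniProt entries, run InterProScan and compare catalytic residues with characterised relatives or M-CSA. Use Foldseek when sequence searches find nothing.

Then rebuild the negatives around positive evidence of a noncatalytic function, grading the rest as enzyme, likely enzyme or uncertain. Apply the same rules to unflagged negatives, blind to the scores, since removing only the disputed ones would flatter the predictors. Compare the fraction flagged per grade: enrichment in the enzyme grades suggests label errors, while calls on supported nonenzymes are probably model errors. Report performance on both the original and revised sets, with and without the uncertain group, since supported nonenzymes may be easier cases.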